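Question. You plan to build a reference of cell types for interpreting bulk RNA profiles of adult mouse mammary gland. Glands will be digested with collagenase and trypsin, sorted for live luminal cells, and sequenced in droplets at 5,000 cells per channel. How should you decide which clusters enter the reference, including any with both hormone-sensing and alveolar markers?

Model answer. Each captured object will be read as one individual, although the individuals began joined together. Whenever a measurement cannot resolve a group, it credits one member with the contents of all. In microscopy, several fluorescent nanoparticles can likewise pass as a single bright spot.

Here the spot is a barcode. Two unlike neighbours captured together would add a fictitious cell type to the reference.

Estimated doublet rates in dissociated epithelia can reach roughly 30% even after sorting, probably because junctions survive digestion. The platform's rate covers only chance co-encapsulation, so treat a mixed cluster as suspected doublets. Cluster each sample separately and score cell cycle, keeping proliferating cells. Average normalized expression within each parent, then average the two profiles to make a synthetic doublet. Exclude the cluster if it correlates with this at 0.99 or above, better than with either parent, and also exceeds both in UMI and gene counts, lacks its own markers, and concentrates DoubletFinder calls.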